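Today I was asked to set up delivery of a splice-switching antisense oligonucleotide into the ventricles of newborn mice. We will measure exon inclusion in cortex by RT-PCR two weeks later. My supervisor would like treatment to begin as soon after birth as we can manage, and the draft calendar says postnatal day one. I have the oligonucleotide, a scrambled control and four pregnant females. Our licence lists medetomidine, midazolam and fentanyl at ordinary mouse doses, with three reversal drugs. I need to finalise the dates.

I should move dosing to 48-72 hours after birth, aiming for about 54-60 hours from the latest time the last pup could have arrived. Our anaesthetic decides how soon I can start, whatever is in the brain injection. On day zero or day one, I would expect to lose essentially every pup. They would wake after reversal and die some 12-24 hours later, and I might wrongly blame oligonucleotide toxicity.

I have no grounds to think that trimming the doses or nursing more intensively would rescue the draft calendar. If the biology really requires earlier exposure, I must get a different anaesthetic approved.

For now, I will choose a healthy litter, settle doses and non-opioid pain relief with our vet, and reverse within half an hour of induction. Support for the exact age limit is slim, so only a few pups go first. I will keep them warm and compare their breathing, colour and milk spots with those of untreated siblings through a full 24 hours, night included, then daily. The other litters depend on that outcome. Whether the later dose shifts splicing enough is a separate question for the RT-PCR.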